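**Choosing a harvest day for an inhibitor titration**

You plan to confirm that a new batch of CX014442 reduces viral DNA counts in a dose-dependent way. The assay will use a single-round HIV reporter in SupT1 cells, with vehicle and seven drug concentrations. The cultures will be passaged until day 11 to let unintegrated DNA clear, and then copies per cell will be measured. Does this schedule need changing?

The schedule is suitable. Late harvests cause trouble in activated primary CD4+ T cells, where untreated copies fall sharply between days 3 and 7 while copies with CX014442 above its IC50 stay stable. That shrinks the reference and makes the drug look weaker, so those cultures call for measurements on both days.

Your assay uses SupT1 cells. In this line, day 11 counts fall with inhibitor dose as expected, and waiting is a reasonable way to reduce unintegrated DNA.

1. Passage replicate vehicle and treated cultures on the same schedule, and harvest them together on day 11.
2. Run nested Alu-LTR qPCR, with uninfected cells and reactions lacking Alu primers to estimate background.
3. Subtract background and normalize to CCR5 to correct for cell input.
4. Divide each treated value by the vehicle mean, and plot the result against concentration.

Keep the single day 11 harvest, and judge the new batch by comparing its curve with that of a trusted batch tested in the same way.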